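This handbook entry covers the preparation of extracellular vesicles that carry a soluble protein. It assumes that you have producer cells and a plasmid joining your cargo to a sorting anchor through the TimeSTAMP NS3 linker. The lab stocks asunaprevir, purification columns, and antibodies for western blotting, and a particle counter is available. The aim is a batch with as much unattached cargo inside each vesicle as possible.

1. Keep asunaprevir out of production cultures. Cleavage seems slow enough to permit loading, whereas drug-treated cultures yield vesicles that stay almost entirely uncleaved after washing.
2. Harvest around 48 hours after transfection, purify, and use or freeze. Warming releases no additional cargo.
3. Blot equal particle numbers beside a reference made in 3 µM drug. Include aliquots held for 0 and 24 hours at 37 °C, because the evidence covers only CD63 with Cre.
4. If free cargo is scarce, remake the batch with a DnaB mini-intein linker, which tends to provide more.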